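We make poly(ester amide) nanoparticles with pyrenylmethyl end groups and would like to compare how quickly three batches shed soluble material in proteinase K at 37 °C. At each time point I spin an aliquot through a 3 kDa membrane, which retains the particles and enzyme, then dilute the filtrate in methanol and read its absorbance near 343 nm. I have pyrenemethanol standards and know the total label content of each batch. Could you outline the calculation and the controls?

A standard calibration and release curve will answer this. Particles like yours are awkward when degradation is judged from the ratio of two pyrene emission bands in the whole dispersion. That ratio starts at a water-like value, rises, and can partly fall back because it responds to the label's surroundings. You separate the products and measure absorbance in a common solvent, so your signal follows the amount of label in the filtrate and can be read in the usual way.

1. Start triplicate digests at equal particle and enzyme concentrations, with an enzyme-free control for each batch. Take a sample before adding enzyme to reveal any label that is already free.
2. Sample often at first and less often later. Filter promptly with a fixed spin time, since digestion continues until the enzyme is separated.
3. Prepare pyrenemethanol standards in the same methanol and water mixture as the samples. Fit absorbance against concentration, and keep the samples within the linear range.
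4. Pass a known standard through the membrane in digestion medium to measure recovery, because pyrene compounds can stick to filters. Change the membrane material if losses are large or variable.
5. Subtract the absorbance of a filtered enzyme-only blank. Divide by the calibration slope and multiply by the dilution factor to obtain the filtrate concentration, C(t), correcting for recovery.
6. Calculate percent label released as 100 × [C(t) − C(0)]/[C(total) − C(0)], where C(total) is the total label concentration in the digest. Treat the enzyme-free controls in the same way.
7. Plot release against time and compare the initial slopes, with their replicate scatter, after subtracting the control slopes. The steepest belongs to the batch shedding labelled fragments fastest.

Describe the result as release of filterable end groups. If you also want total mass loss or chain length, measure those separately.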